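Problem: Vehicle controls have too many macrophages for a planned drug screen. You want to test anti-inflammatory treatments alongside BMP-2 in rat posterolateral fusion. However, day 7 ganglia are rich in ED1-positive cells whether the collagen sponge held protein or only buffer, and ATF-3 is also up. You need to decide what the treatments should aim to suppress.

Likely cause: Part of this background may come from the buffered sponge, which can recruit macrophages into nearby ganglia and nerves even where contact is unlikely. Elevated ATF-3 does not establish that operative trauma is responsible. An operation without an implant can induce it equally and leave fewer macrophages.

Remedy: Before screening, run a surgery-only group with matching dissection alongside both implanted groups. Stain for ATF-3 on day 1, and count ED1-positive cells per area in ganglion and nerve on day 7. Bulk CD68 mRNA can miss the difference.

Calculate surgery-only minus naive for the operation, buffer sponge minus surgery-only for the implant, and BMP-2 sponge minus buffer sponge for the protein. Extra macrophages without extra ATF-3 mean injury alone is an inadequate explanation.

Before making those cells a treatment target, check inflammatory transcripts around day 3 and the course of pain behaviour. Cells that arrive as pain fades, without an inflammatory signature, may serve resorption or repair. Supporting evidence is sparse, so confirm the effect with your own sponge.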